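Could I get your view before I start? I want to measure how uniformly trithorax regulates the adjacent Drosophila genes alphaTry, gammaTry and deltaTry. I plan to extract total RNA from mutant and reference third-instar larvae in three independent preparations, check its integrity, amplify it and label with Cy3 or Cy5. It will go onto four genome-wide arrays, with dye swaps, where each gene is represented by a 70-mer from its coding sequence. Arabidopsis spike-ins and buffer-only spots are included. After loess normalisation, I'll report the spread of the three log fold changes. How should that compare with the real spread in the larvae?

Let's start with what each spot compares. We divide mutant signal by reference signal, expecting probe efficiency to cancel. Dye swaps and loess handle dye bias, and amplification bias should largely cancel between samples. But the ratio only belongs to one gene if the spot captures that gene's RNA.

Here we have tandem trypsin paralogues. The coding sequences of gammaTry and deltaTry are virtually identical, and alphaTry is closely related. A 70-mer tolerates several mismatches, with appreciable cross-hybridisation commonly appearing above roughly 80 to 85% identity. We should expect gammaTry and deltaTry to be indistinguishable, with some alphaTry mixing depending on probe position. Arabidopsis spike-ins and buffer spots won't reveal this.

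Would that error cancel between channels? Suppose two genes each contribute 100 units in the reference, and in the mutant one falls to 25 while the other stays at 100. Their true log2 changes are −2 and 0. If both probes capture both transcripts, each reads 125 over 200, or about −0.7. A fourfold difference in response has vanished, reproducibly, on every array.

We should also ask whether the larvae differ in developmental stage or feeding, since digestive genes respond to both. That would mostly shift all three together, so it matters more for attributing the change to trithorax than for the spread. Measurement noise adds a little spread, but cannot restore the lost differences.

So we should expect the reported spread to understate the real one, making regulation look more uniform than it is, unless the genes truly respond almost identically. Before starting, we should align the probes against all the trypsin transcripts, then use validated assays targeting distinguishing bases, including any in the untranslated regions. If gammaTry and deltaTry cannot be separated, we should report them as one combined measurement.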